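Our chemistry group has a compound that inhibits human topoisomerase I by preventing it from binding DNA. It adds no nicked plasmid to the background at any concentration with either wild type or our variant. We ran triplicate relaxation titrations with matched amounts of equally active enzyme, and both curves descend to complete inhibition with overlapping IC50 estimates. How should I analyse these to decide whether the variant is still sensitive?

Compare the IC50 values in the standard way. Extra care is needed with poisons such as camptothecin, where a variant can retain normal half-maximal concentrations yet form far fewer trapped complexes. In that setting, sensitivity also depends on the baseline-subtracted cleavage plateau. Your compound prevents DNA binding and induces no cleavage even with wild type, so catalytic inhibition is the effect you need to measure.

Express relaxation as a percentage of each enzyme's drug-free activity. Fit each replicate to activity = 100 / (1 + (c/IC50)^h), where c is compound concentration and h is the Hill slope. Then calculate IC50(variant)/IC50(wild type), with a confidence interval from the replicate log IC50 values.

A ratio near one with a reasonably narrow interval supports calling the variant sensitive, and your overlapping estimates point that way. A clearly raised ratio would indicate reduced sensitivity. Include the DNA concentration and incubation time in your report, since both can affect the apparent potency. The titrations you already have are sufficient for this biochemical comparison.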